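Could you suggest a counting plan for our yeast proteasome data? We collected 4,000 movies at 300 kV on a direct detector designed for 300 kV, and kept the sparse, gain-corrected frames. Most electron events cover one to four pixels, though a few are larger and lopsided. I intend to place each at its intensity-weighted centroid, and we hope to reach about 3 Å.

Each event forms as an electron deposits charge while crossing the sensor. When such a camera runs at 120–200 kV, more electrons leave broad footprints, probably through backscattering, and their centroids stray from the entry point. Those events are then best spread evenly over their pixels. You collected at the design voltage, however, where they are uncommon and special handling offers little. Go ahead with your plan: threshold, group connected pixels, assign sub-pixel centroids and proceed to motion correction. Spreading every event would throw away good positional information.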